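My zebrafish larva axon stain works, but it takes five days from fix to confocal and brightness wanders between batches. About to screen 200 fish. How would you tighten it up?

I'd standardize fixation and permeabilization first, since they usually drive the drift, and pilot a three-day version against your current protocol on ten siblings each.

- On day 1, fix stage-matched larvae in 4% PFA for 2 hours at room temperature, permeabilize with exact timing, block for an hour and start the primary overnight at 4 °C.
- On day 2, wash four times for 30 minutes, then add secondary overnight.
- On day 3, wash, mount and image.

If deep axons fade, restore the longer primary. For the screen, use mesh baskets with equal numbers of larvae, one antibody master mix and fixed confocal settings. Include controls in every batch for normalization, and stagger batches, since imaging 200 fish may be your real bottleneck.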